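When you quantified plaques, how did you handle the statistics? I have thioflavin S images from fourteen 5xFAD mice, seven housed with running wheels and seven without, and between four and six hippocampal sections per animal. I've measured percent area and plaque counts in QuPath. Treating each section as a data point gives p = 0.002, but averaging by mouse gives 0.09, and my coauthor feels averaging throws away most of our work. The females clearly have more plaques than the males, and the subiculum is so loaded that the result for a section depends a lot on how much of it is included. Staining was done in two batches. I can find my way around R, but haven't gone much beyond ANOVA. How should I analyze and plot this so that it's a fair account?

The mouse is your experimental unit, so p = 0.002 overstates the evidence. Your sections aren't wasted, since they make each animal's estimate more precise.

1. Outline the subiculum separately from the remaining hippocampus, blind to group and at matched anatomical levels. Use one thresholding rule throughout.

2. Choose a primary region and outcome before rerunning anything. I'd use percent area, because crowded plaques merge and distort counts.

3. For each mouse and region, divide total plaque area by total area sampled.

4. Fit `lm(log(percent_area) ~ running + sex + batch)`. Exponentiate the running coefficient and its confidence limits to report a ratio. Check that both groups appear in each sex and batch, since adjustment cannot fix complete confounding. Fourteen mice won't support interactions well.

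5. Plot one large point per mouse, with shape indicating sex, faint section values behind, and a panel per region.

If a mouse's sections span both batches, use section data in lmerTest with `lmer(log(percent_area) ~ running + sex + batch + (1 | mouse))`, provided there are no zeros. This may also satisfy your coauthor and should give a similar answer. If mice shared cages, cage is strictly the unit and needs a random effect.

Report the original mouse-level result too, and treat an interval spanning one as inconclusive.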